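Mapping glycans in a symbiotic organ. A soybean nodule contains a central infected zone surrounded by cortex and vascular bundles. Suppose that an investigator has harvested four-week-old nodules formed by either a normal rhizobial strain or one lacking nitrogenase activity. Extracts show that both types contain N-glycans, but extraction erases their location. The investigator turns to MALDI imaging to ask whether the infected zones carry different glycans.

The decisive choice is to use formalin-fixed, paraffin-embedded tissue. Although cryosections serve well for metabolites, they can yield no identifiable N-glycans, while a fixed nodule section should offer a couple of dozen compositions. Crosslinking probably retains glycoproteins during washing, although accessibility may also matter.

Nodules are fixed in 10% formalin for 24 hours, embedded and sectioned at 7 µm, with both types sharing a conductive slide. Baked, dewaxed and rehydrated sections are steamed for 30 minutes in citraconic buffer near pH 3. They are then dried directly, because the customary water exchange would move the pH away from the optimum of PNGase H+, near 2.6. This enzyme is sprayed at about 100 U/mL and left for two hours at 37°C in humid air. CHCA coating and positive-mode imaging at 50 µm follow.

The supporting evidence is narrow, and laboratories disagree. Readers should therefore examine a trial section for xylosylated and core-fucosylated sodium adducts within 3 ppm, and confirm that cracks lack signal, before comparing the nodules.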